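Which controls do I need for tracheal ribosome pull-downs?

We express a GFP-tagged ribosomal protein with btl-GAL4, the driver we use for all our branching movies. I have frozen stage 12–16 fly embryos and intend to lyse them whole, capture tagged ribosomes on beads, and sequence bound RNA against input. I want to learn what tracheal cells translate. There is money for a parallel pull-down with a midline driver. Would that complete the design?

Best answer: Spend that money on checking the driver first. In movies you recognise branches and ignore other glowing cells, but beads capture tagged ribosomes from anywhere. The btl enhancer reaches endoderm, lateral ectoderm and amnioserosa as well as trachea and midline, so a midline control covers just one unwanted source. That knowledge rests on a direct reporter. Whether your GAL4 line yields the same mixture needs testing.

1. Plan on something other than btl alone for a tracheal claim. Another enhancer or a split driver whose halves coincide only in trachea might work, but each needs these same checks.
2. Turn up the gain and image your actual tagged-ribosome genotype through whole embryos, across stages 12–16. Write down everything that expresses it.
3. Try small pull-downs at several wash stringencies, your equivalent of sorting gates. Use qPCR to obtain bound-to-input ratios for tracheal markers, markers of every other tagged tissue, and a marker of an untagged tissue.
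4. Compare those ratios. Untagged-tissue RNA suggests background binding, which washing may reduce. If amnioserosa or endoderm markers climb as high as tracheal ones, change drivers, since washing cannot remove properly tagged ribosomes. An exclusive marker should rise by roughly p/f, the tracheal fraction of bound RNA divided by that of input. Do not convert trachealess into a purity figure, because expression elsewhere and measurement effects shift its ratio.
5. After sequencing, group genes into half-unit bins of log2 abundance. Tally their in situ patterns as tracheal, ubiquitous, elsewhere or absent to see how much foreign signal appears at each level. An absent pattern may simply be a failed stain.
6. Should enrichment stay weak, describe the material as RNA from driver-positive cells, rank candidates with it, and locate them by staining. Mutant-versus-control comparisons remain useful.

None of this stops you using the driver for movies.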